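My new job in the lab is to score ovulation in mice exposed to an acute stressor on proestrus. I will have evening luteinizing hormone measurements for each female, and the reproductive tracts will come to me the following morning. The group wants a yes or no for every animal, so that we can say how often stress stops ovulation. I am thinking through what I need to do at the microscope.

The answer "no" takes the most work. Flat evening hormone levels and an empty ampulla could also belong to a mouse that ovulated early and whose oocytes have moved on. Whenever the ampulla is unswollen or empty, I will open the whole oviduct with fine needles and log both count and position. Oocytes lower down suggest early ovulation, though only an earlier collection could confirm that. I will write "none detected by collection" only after searching both tubes completely and finding nothing. Otherwise I risk overstating how often stress blocks ovulation.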